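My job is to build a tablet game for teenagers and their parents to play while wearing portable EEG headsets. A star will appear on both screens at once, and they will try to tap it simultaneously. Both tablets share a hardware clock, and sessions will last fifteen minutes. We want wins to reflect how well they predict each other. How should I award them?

Timing drift is the obvious worry, but the common clock disposes of it. What bothers me is that the outcome, closeness, has more than one source. When an irrelevant trait feeds a measure, those rich in it get undeserved credit. On coarse recording grids, intricate brain waves look faster than they are, probably because averaging cancels local timing differences.

My irrelevant trait is a habit of tapping immediately. Quick response times (RTs) cluster, so under the customary margin of (RT1 + RT2)/8, racers can win without coordinating. I might label two impatient people well attuned.

I'll therefore taper the margin at the fast end. With times in seconds, A = (exp(RT) − 1)/2.5 below 1.6, and A = RT otherwise; the raw gap must fall under (A1 + A2)/8. Families will learn only that quick tapping makes the game harder, with no formula or breakpoint. Reports from button games are mixed, and tablets may differ, so I'll have some pilot pairs race and others coordinate, tightening the fast margins if racing does equally well.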